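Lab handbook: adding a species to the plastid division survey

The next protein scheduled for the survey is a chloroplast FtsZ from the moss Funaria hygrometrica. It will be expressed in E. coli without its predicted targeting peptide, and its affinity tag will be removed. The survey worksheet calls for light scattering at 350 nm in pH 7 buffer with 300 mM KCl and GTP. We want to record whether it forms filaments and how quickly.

Aggregates scatter light just as filaments do, so a high reading cannot establish assembly. In the related moss Physcomitrella, FtsZ1-2 and FtsZ2-1 purified from E. coli precipitate at neutral or acidic pH and at higher salt, while forming GTP-dependent filaments at pH 10 with 100 mM KCl. If the Funaria protein is similar, the worksheet would have you measuring precipitate.

1. Start the preparation in 50 mM glycine pH 9.5, 150 mM KCl, 1 mM MgCl₂ and 5% glycerol, adjusted with KOH. Add 0.5 mM GDP during tag cleavage. These choices are borrowed from the Physcomitrella pair, which glycerol and GDP stabilize and sodium inhibits.
2. Exchange 7.5 µM portions into HEPES at pH 7 and 8 and glycine at pH 9 and 10, each with 100 or 300 mM KCl. Hold MgCl₂ at 5 mM and glycerol at 5% so that neither confuses the comparison.
3. Prepare another pH 10 portion with 100 mM NaCl in place of KCl, to reveal any sodium effect.
4. Centrifuge without GTP and assay each supernatant. Protein lost at this stage has left solution without being prompted to assemble.
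5. Follow the soluble samples at 350 nm and 25 °C after adding 2 mM GTP or GDP. Allow time for a lag. The GDP sample exposes changes that do not need GTP.
6. Examine negatively stained samples by electron microscopy, to verify that filaments occur only with GTP.
7. Prefer pH 7–8 if it passes these tests, since alkaline rates may differ from those in plastids. Leave out sodium if it reduces assembly.

A new lab member asks, "Do we actually know what makes those two Physcomitrella proteins so fussy?"

No, the cause is unsettled. It could lie in their sequences or in the constructs and how they are prepared. Choose by your own tubes: if all fail, revisit the construct, and if only the alkaline ones pass, run the survey in low salt at the lowest successful pH.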